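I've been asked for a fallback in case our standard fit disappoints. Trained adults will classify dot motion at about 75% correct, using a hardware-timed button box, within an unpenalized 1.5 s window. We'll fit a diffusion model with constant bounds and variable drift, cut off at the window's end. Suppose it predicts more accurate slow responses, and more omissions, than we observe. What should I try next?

Most people would first suspect sloppy response timing, but the hardware-timed box disposes of that. What interests me is that the participants know when time runs out and the model doesn't. A foreseeable ending can change the behaviour leading up to it, probably because a doubtful answer becomes preferable to none.

If our observers grow less demanding as 1.5 s nears, they will turn would-be omissions into near guesses, producing both misfits at once. Raising drift variability would pull late accuracy down, but enough to approach chance would leave too many trials unfinished. I'd also be attributing a change of strategy to noisy perception.

So I'll test whether the evidence requirement falls with time, which can happen without any penalty and leaves accuracy sinking gradually to about 50% at the deadline. I'll add one rising urgency signal to both accumulators, estimate its offset and shape freely, and keep drift variability in both the old model and the new. Alongside BIC, I'll compare their predicted omissions and late accuracy with ours, since the few slow trials hardly move the likelihood. Not every lab finds urgency, so I'll adopt it only if our own data show a steep decline, a near-chance endpoint and rare misses together, and the new model captures them.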